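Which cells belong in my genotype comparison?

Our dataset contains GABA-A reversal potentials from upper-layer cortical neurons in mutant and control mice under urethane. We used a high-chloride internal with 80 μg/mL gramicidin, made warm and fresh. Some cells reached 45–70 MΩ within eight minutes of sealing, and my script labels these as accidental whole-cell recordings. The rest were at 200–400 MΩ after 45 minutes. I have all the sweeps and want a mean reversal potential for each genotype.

Your script is probably discarding the good cells. At that gramicidin strength, freshly mixed and warm, access within about 10 minutes is normal. Expecting the 30–60 minutes familiar from slices selects the failures instead, since patches above 100 MΩ at minute 10 reportedly remain unusable.

Rebuild the dataset in this order:

1. Retain cells whose series resistance (Rs) passed below 100 MΩ by 10 minutes and stabilized. Drop the 200–400 MΩ group.
2. Assess rupture from the GABA responses. Intact control cells should reverse at around −80 mV, whereas chloride entry causes a sharp, sustained move toward 0 mV. If you broke in at the end, a shift at that moment supports earlier integrity.
3. For uncompensated recordings, calculate Vm = Vcommand − 0.9 × I × Rs, using mV, nA and MΩ. Refit the reversal potentials, then average by genotype.

Because the time criterion comes from one group's practice, inspect the Rs curves of both genotypes for successes near the boundary. In future sessions, abandon high-resistance patches at 10 minutes, which frees 35 minutes apiece for finding another neuron.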